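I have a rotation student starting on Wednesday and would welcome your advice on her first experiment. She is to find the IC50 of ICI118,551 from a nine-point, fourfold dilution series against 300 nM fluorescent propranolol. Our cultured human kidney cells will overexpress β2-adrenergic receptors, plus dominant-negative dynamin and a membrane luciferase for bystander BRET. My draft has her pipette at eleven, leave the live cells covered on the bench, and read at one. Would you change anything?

Have her bed the plate in ice for those two hours. On the bench, the dilute end of an ICI118,551 series drives BRET above the tracer-only wells in this system, dynamin block notwithstanding, and a competition equation cannot account for that. With cold incubation she gets a conventional one-site curve, centred near 10 nM. She should record the temperature beside her IC50, because chilling affects binding.

Rewrite the schedule so that the plate goes on ice at eleven, then gets its substrate and is read at 27 °C at one.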